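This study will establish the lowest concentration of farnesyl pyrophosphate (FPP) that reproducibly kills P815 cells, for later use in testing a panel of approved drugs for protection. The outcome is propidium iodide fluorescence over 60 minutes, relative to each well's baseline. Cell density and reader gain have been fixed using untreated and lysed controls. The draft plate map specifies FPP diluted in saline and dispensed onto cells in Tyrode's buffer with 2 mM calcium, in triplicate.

Calcium is already in the wells when FPP arrives, so the lipid can precipitate despite its saline diluent, probably inflating the threshold. We will instead expose washed cells to FPP in calcium-free saline for 10 minutes, then add CaCl₂ to 2 mM, defining that moment as time zero. The threshold will be the lowest dose consistently exceeding calcium-only controls. We anticipate roughly 10 µg/mL, whereas the draft would need about 30–60. Because buffer composition may also contribute, a pilot will compare calcium-first and calcium-last wells in saline.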